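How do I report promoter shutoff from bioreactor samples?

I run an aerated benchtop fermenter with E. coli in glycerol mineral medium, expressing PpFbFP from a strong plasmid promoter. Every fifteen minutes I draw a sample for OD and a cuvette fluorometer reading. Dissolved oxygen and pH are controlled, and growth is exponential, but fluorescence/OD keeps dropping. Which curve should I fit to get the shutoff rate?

Fitting an exponential decay is customary, but it could give you a shutoff rate for a promoter that never slowed. Strongly expressed PpFbFP can fade on minimal glycerol through degradation and perhaps flavin shortage, whatever instrument reads it.

Repeat the run with iLOV and, separately, GFP, keeping the promoter, plasmid backbone, strain, medium and aeration identical. Subtract the fluorescence/OD of nonexpressing cells and compare the exponential-phase profiles. Report shutoff only if GFP declines as well. The evidence favoring iLOV is narrow, so keep that GFP run even after switching.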